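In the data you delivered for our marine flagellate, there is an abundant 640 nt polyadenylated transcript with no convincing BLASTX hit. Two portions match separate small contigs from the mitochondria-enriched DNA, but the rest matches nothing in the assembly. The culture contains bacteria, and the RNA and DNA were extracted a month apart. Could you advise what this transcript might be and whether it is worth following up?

My best bet is a mitochondrial transcript trans-spliced from separately encoded pieces, as in diplonemids, and it is worth following up. The unmatched sequence could be unassembled or RNA-edited, and divergent mitochondrial genes often escape BLASTX. An assembly chimera or nuclear transcript comes next, while bacteria and the month's gap are unlikely explanations.

- Check that RNA reads span every join, then confirm by end-to-end RT-PCR and Sanger sequencing, with a no-RT control.
- Search raw DNA reads for the missing portions (BLASTN, word size 7). A-to-G or C-to-T differences, or extra Ts at joins, suggest editing.
- Look for a 5′ spliced leader, which would indicate nuclear origin.
- Translate with genetic code 4 and try HHpred. Without an open reading frame, consider rRNA.

If the flagellate is unidentified, check its 18S too. If it is a diplonemid, extend both matches along their contigs allowing those two substitutions, since dense editing can cut alignments short.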